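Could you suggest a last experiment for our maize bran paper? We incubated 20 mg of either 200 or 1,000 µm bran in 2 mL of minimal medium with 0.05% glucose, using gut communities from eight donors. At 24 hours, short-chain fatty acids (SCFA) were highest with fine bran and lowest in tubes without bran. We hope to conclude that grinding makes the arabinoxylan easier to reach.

Your control lacks both food and particles, so it cannot tell their effects apart. Inert particles can themselves boost SCFA modestly, finer ones most, even after 24 hours with 5% glucose. The literature is inconsistent, so test this with your communities.

Set up washed 200 and 1,000 µm glass beads at 0, 20, 100 and 500 mg per tube. Above all, raise the glucose, because 0.05% would leave too little fermentation to show an effect. Run the entire series at 5% and again at a concentration that roughly reproduces your bran's SCFA yield. Add 1% overnight culture from each donor and incubate anaerobically for 24 hours at 37°C.

Use SCFA ~ bead size + bead mass + (1 | donor) to see whether smaller beads and heavier loads give more. Check for leached alkali using pH in sterile and inoculated tubes, plus another bead material.

Finally, compare the bead and bran size gaps at comparable area, calculated for spheres as 6 × mass / (density × diameter). Present any correction as approximate, since glass imitates bran imperfectly.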